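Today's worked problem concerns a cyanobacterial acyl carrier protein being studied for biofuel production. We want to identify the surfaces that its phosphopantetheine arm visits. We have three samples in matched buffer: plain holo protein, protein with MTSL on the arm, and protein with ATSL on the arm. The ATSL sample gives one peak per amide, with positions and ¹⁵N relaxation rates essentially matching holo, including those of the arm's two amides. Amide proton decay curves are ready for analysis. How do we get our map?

We begin by asking whether our baseline represents the molecule we care about. On some arms it may not, because ATSL can restrict their motion and produce two long-lived conformers. You would see paired peaks displaced from the holo positions, and the arm's own amides would report slower motion. You would then reject that sample and use MTSL reduced with ascorbate.

Now look at what we were given. The peaks are single, and the arm relaxes just as it does in holo. That is direct evidence about mobility, which backbone shifts alone report poorly. ATSL has left this arm's motion intact, so we use it as our diamagnetic reference and carry on.

Fit each amide proton decay to I(t) = I(0)exp(−R₂t). For every residue, take the ATSL rate away from the MTSL rate to obtain Γ₂, and colour the structure accordingly. Where a signal has vanished, say only that the label comes within about 10 Å at least occasionally. Finally, look hardest at patches more than about 12 Å from the attachment serine, because even a freely moving arm can strongly broaden amides closer than that.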